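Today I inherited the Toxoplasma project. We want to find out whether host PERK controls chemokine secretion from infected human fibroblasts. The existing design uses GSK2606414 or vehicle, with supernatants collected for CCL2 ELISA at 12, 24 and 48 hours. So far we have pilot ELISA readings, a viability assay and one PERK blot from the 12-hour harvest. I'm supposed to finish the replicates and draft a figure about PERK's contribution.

The weak point is that one early PERK blot has to vouch for two days of treatment. I can't assume IRE1α holds steady or rises to compensate. In Zika-infected A549 cells, this drug can leave phospho-IRE1α alone at 24 hours yet partly lower it at 48 and 72. That evidence is narrow, so I must establish direction and timing in fibroblasts myself.

1. I'll collect mock and infected lysates, with and without drug, at every ELISA time. Tunicamycin controls will also get drug or vehicle.

2. Above all, every harvest gets PERK, phospho-IRE1α, total IRE1α and a loading control. I'll add phosphorylated and total eIF2α, and check ATF6 cleavage before calling that arm spared.

3. I'll calculate R as phosphorylated signal over total protein, then percent inhibition as 100 × (1 − R with drug / R with vehicle). Each time gets a paired test on log ratios from at least three independent experiments. I'll plot totals too, because losing IRE1α protein inflates R.

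4. I'll use ATF4, CHOP and spliced XBP1 only where infected vehicle wells show them. They can fade while the sensors remain phosphorylated, so an empty late lane proves nothing about inhibition.

5. I'll judge PERK blockade by loss of its slower band. Other kinases can keep eIF2α phosphorylated.

6. If phospho-IRE1α moves, I'll titrate at that time and read both sensors. There may be no selective dose. In that case I'll report both as affected and test CCL2 with PERK depletion or an unrelated inhibitor.

7. I'll interpret each harvest separately, trusting attribution most where PERK is blocked and IRE1α is unchanged. Unchanged CCL2 could still conceal cooperation between arms.

Even a clear fall in phospho-IRE1α won't tell me whether the cause is off-target action or crosstalk, or whether nuclease activity has dropped. The figure legend must stay within that limit.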